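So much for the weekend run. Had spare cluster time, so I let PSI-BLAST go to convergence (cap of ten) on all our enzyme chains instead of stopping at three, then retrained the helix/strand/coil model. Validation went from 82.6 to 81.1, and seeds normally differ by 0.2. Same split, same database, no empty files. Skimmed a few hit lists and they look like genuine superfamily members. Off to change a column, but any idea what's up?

Most likely the extra iterations blurred your profiles. Even genuine superfamily members differ in their loops, element ends and peripheral helices, and distant ones align less accurately. By round ten, the PSSM can describe the superfamily better than it describes your chain. A 1.5 point drop is well beyond your seed noise, so I'd go back to the old profiles for now. Even three rounds can be too many, so next try feeding in the profiles from rounds 1 and 2 side by side. Earlier isn't better in every setup, so check on your split with a few seeds.

There are three causes worth separating, in this order:

- If it's dilution, the losses should concentrate in chains that gained many remote hits and lost information per column. Stop earlier, or rebuild from hits with at least roughly 25% identity and 70% query coverage.
- Some profiles may have drifted through an unrelated hit or an alignment extending into a neighbouring domain, which a skim would miss. That gives a few large losses. Check the weakest included hits and whether the query's close relatives have slipped down the ranking, then rerun those chains with an inclusion threshold around 1e-5.
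- The inputs may be mismatched, if you reused normalisation constants or cached validation features from the old run. Suspect that if even chains that converged by round three got much worse, and regenerate both.

The quickest check needs no new searches: plot each chain's change in Q3 against its change in mean information content, which is already in the ASCII PSSMs. A broad trend suggests dilution, a handful of collapses suggests drift, and a uniform drop points to preprocessing.

The weekend may still be useful. Try averaging the two models' probabilities, or feeding in both profiles, since shallow families sometimes benefit from the deeper search. Compare the average with a two-seed ensemble of the original, as ensembling helps anyway. If neither these nor the early rounds win, keep the old profiles and spend the next spare slot on ESM-2 or ProtT5 embeddings. On future searches, `-save_each_pssm` lets you compare iteration counts from a single run. Add `-save_pssm_after_last_round`, or the final saved profile lags one round behind.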